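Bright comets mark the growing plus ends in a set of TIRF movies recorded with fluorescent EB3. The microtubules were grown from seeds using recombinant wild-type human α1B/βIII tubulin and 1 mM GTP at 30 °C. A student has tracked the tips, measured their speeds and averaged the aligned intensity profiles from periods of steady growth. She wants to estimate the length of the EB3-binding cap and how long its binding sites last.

Fit the comet tail with an exponential, allowing for optical blur, and divide its decay length by growth speed.

This follows from how a comet forms. At steady speed v, lattice lying a distance x behind the tip has age x/v. If high-affinity EB3 sites disappear with rate constant k, the surviving fraction is exp(−kx/v). When EB3 binding equilibrates quickly, the tail therefore follows I(x) = B + A·exp(−x/L), where B is the shaft signal and L = v/k. Convolve this model with the microscope's point spread function and fit L. The site lifetime is L/v.

Extra calibration becomes necessary when a hydrolysis-deficient mutant substitutes for the cap. Pure αE254Q grows too fast and curves, probably because one perturbation repeats throughout the lattice, so it is mixed roughly 1:4 with αE254N and tuned against wild type. These movies already show wild-type tubulin hydrolyzing GTP. There is no substitution to compensate for, and the ordinary analysis applies. Inspect the residuals, then report L and L/v for the EB3-binding region.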